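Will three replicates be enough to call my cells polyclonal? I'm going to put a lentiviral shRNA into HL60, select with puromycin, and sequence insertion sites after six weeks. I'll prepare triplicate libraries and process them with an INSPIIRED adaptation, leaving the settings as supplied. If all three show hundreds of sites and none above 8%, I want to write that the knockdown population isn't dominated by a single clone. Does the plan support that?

An integration-site table shows shares among the reads that survived processing, so losing one huge site leaves the rest looking like a healthy polyclonal population. In HL60, this pipeline's 95% BLAT identity cutoff can do that to an occasional site, even one making up three quarters of the sample. All three replicates would face the same filter, so their agreement would not establish your claim.

Start by filtering your existing alignments three ways, at 95%, at 80% and with no cutoff. Look closely at any site that leaps up the ranking. Don't simply leave the filter off, as 95% suits most HL60 clones, while removing it brings noise, longer runs and only partial recovery in mixtures.

Next, get a second pipeline's answer. An unchanged ranking excludes only the cutoff, since a real site can be largely missed under all three settings. Use IS-Seq with libraries designed for it, BWA alignment, mapping-quality threshold 0, an exact match over the first three genomic bases, the optional 60 bp minimum match and merging within 7 bp. Its advantage comes from the package, so don't just swap aligners.

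Then express each leading site as a fraction of total shear lengths, total reads and total linker unique molecular identifiers (UMIs). Corrected shear lengths can turn a 75% clone into roughly 50%. UMIs and reads get much closer at 50–75%, though they may still be about ten points short. UMIs are preferable because PCR can amplify unevenly. For clones at 1–10%, shear lengths are usually better than UMIs.

Alongside your samples, run 250 or 500 ng mixtures of a single-copy clone in polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%. They tell you which count to believe, but cannot replace the checks on your own sites.

If the top sites remain small throughout, keep your defaults and make the claim. If a large one emerges, report it using IS-Seq and UMIs.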